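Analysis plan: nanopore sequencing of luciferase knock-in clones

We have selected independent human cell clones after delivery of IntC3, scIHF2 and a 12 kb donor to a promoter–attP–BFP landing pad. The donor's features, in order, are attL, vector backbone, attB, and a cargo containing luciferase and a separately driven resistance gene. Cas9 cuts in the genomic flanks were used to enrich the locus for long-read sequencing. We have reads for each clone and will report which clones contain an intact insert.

**Primary reference.** We will linearize the donor sequence at the attL crossover and place all of it into the pad's attP. IntC3 preferentially uses attL when attB is also present, leaving the backbone in place. The reference will read flank, promoter, attP, backbone, intact attB, cargo, attL, BFP, flank. Its boundaries follow from POP′ × BOP′ → POP′ + BOP′, which yields no attR. Aligning only to the conventional attB product would split or clip reads from targeted clones and make them appear rearranged.

**Competing references.** Reads will be aligned simultaneously to whole-plasmid entry through attB, insertion of a backbone-free circle, the empty pad and free donor. We will not discard backbone-containing reads as plasmid contamination.

**Route calls.** A call will require both junctions, each supported by reads anchored in genomic sequence. The cargo-to-BFP junction is insufficient alone because the backbone-free product shares it. Drug resistance and BFP loss will not count as evidence of route.

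**Selection check.** We will check the marker against each map. Ours has its own promoter, whereas a promoterless marker behind attB could have selected against the primary product.

**Confirmation.** Candidates will be subcloned and both junctions amplified and sequenced. Spanning reads and PCR will establish internal order. A Southern fragment extending into the flank will check copy number, since enrichment can overlook copies elsewhere.

**Reporting.** We will tabulate every route. If all n independent targeted clones agree, the one-sided 95% lower bound on that route's frequency will be 0.05^(1/n). Sister subclones will count once, and the bound will apply only to products recovered after selection. Prior support for the preference is narrow, so the reads will decide each call.

**Follow-up.** If the luciferase assay requires a backbone-free locus, we will design a separate Cre or Flp removal step and resequence afterward.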